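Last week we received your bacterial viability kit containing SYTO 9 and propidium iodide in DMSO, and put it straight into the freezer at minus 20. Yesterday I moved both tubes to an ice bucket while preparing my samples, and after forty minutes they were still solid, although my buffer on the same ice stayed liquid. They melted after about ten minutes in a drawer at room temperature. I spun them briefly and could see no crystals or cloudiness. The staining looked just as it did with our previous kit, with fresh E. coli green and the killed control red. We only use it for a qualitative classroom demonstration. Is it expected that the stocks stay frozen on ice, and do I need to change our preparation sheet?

Yes, that is expected. DMSO freezes at about 18.5 °C, so the stocks stay solid on ice while an aqueous buffer remains liquid. Your clear solutions and correctly stained controls show that the kit is fine.

The sheet only needs changing if it says to thaw on ice or doesn't mention thawing. You could write: "Thaw the dyes at room temperature in the dark for 10 to 15 minutes, mix and spin briefly before opening. Keep them off ice during use, then cap tightly and return to minus 20 °C."

Warming before opening keeps condensation out of the DMSO. If the classroom is chilly, a minute in a gloved hand will help them melt.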